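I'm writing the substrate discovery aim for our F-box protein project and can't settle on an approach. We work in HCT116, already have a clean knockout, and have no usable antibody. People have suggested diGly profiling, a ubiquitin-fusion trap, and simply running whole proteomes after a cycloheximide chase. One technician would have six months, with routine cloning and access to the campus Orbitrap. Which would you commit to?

I'd commit to whole proteomes, built around steady-state abundance and inducible rescue, with cycloheximide reserved for validation. That uses your knockout, needs no antibody against the F-box protein, and fits one technician.

- In months one and two, make knockout pools carrying dox-inducible, FLAG-tagged wild type or an F-box deletion mutant. Confirm that only wild type binds SKP1.
- In months three and four, run DIA on parental, knockout and both rescues, with four replicates and rescue samples at 0, 8 and 24 hours. Prioritize proteins that rise in the knockout and fall early only with wild type. Add FLAG pulldowns after four hours of 1 µM MLN4924, which stabilizes substrates.
- In months five and six, test five to ten candidates by qPCR, cycloheximide chase and ubiquitination assays.

The main blind spot is substrates whose total abundance barely changes. DiGly is the better choice if you expect nondegradative ubiquitination, and I'd name it as the fallback, though it usually needs milligrams of protein. The trap helps when binding is too transient for pulldowns, but fusion optimization could consume your six months. A global chase adds stress and misses slower turnover.

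Many F-box proteins recognize phosphorylated degrons, so include the relevant stimulus or cell cycle stage if you know it. Otherwise, real substrates may never change.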